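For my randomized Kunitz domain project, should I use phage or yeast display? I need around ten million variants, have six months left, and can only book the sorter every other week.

Use phage. Kunitz domains display well on pIII, ten million variants takes only a few electroporations, and you won't need the sorter. Three or four yeast sorts would take up to two months on your schedule.

Allow six weeks to build about 10^8 transformants, a month for three rounds on biotinylated target (roughly 100, 20 and 5 nM), and the rest for screening and testing soluble protein. First confirm that the displayed parent binds a known partner. If your target is a protease, check that it doesn't cleave the linker or reduce phage infectivity. If library titers with a gene III-deleted helper fall logs below the parent's, harmful variants may be spreading by reinfection, so try electroporating the pool into F-minus cells carrying the helper.

Yeast is better if your lab already runs it or you need fine discrimination between affinities or related proteases. In that case, enrich with magnetic beads first so that two sorts suffice.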